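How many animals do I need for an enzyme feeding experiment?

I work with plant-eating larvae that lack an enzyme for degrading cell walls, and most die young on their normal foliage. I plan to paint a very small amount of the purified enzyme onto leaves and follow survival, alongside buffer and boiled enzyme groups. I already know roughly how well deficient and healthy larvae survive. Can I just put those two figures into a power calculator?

That could leave you badly short. Larvae that cannot open plant cells may be partly rescued by any exposed protein, including boiled enzyme. Add an unrelated protein at equal mass and compare it with buffer to measure this effect. Active versus boiled enzyme then measures catalysis.

Assume both protein controls land midway, and check with a pilot because the evidence is narrow. For adjacent survival proportions, use n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² per group (80% power, two-sided α = 0.05). Take the larger answer, and allow extra for shared cages.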